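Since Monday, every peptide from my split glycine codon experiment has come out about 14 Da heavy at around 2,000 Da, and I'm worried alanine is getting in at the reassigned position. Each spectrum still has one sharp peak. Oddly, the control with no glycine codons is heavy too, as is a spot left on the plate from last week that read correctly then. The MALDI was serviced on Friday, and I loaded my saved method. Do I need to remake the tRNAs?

No, keep your tRNAs. This is almost certainly the MALDI calibration. Replacing glycine with alanine does add 14 Da, but it can't affect a peptide with no glycine codons or change a spot that was already on the plate. Your saved method has probably loaded calibration constants that no longer fit the instrument after Friday's service.

Spot fresh peptide standards beside your samples, covering roughly 1,000 to 3,500 Da, and acquire them with the saved method. They should read heavy too, by about 14 Da near 2,000. Recalibrate in the same mode and with the same voltages and extraction delay you use for samples. You may need to widen the matching tolerance or assign the peaks by hand, because a 0.7% error is outside the usual automatic search window. Save the updated method, then reread last week's spot, the control and this week's samples, which should all return to their expected masses.

If the standards won't calibrate or the error comes back, ask the facility manager or engineer what changed, and use their current default method in the meantime. It's worth telling them anyway, since other users' saved methods may be affected.

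Once the control reads correctly, real alanine incorporation would show as a peak 14 Da heavy only in peptides containing the reassigned codon, usually alongside the correct product.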